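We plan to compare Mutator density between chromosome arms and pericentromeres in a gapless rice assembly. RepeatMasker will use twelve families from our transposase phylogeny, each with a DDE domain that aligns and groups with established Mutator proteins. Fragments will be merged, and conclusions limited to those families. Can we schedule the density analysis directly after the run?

Missing pericentromeric sequence would normally be the concern, but your assembly is gapless. You are also letting each hit take its identity from a library entry, so any misassigned entry would bring all its copies into your total. This is why zebrafish Mutator counts can run to thousands when no family has a confirmed transposase.

That failure requires a label unsupported by the protein. Your twelve families already align and group with established Mutator catalytic domains, which is the evidence that validation would seek, and such families can be counted directly.

Go ahead with your schedule. Merge the fragments, assign insertions to arms or pericentromeres, and compare counts per megabase as soon as the run finishes.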